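Probe trials in reaching experiments are meant to isolate unconscious learning by telling people to stop aiming deliberately. Some aiming probably continues, and when people have been aiming a lot, that fraction can pass for improved learning.

Similarly, an adrenaline receptor with a supposedly uncoupling mutation still gives a substantial calcium signal when overexpressed, probably because cells amplify the output of the few receptors reaching their surface. Both cases mistake a reduction for a zero.

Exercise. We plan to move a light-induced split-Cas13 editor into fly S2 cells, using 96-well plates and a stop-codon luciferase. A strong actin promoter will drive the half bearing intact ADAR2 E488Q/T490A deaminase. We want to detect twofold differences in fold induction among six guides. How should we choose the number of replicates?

Solution. Darkness, like the instruction or the mutation, is being trusted to silence something plentiful. Yet it only withholds recruitment of a working enzyme. Dark wells may therefore read high, shrinking fold induction in a way that replication cannot repair.

In the original system, overexpressed hyperactive deaminase restores the reporter unguided, guides add little background, and E488Q/T490A increases both dark and lit signals. For fly cells this needs checking. Pilot the reporter alone, with the deaminase half, with that half plus guide, and with everything in darkness. If unguided editing dominates, compare wild-type and hyperactive variants before shortening any guide. Then calculate replicates from the scatter in light-to-dark ratios for the chosen variant.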